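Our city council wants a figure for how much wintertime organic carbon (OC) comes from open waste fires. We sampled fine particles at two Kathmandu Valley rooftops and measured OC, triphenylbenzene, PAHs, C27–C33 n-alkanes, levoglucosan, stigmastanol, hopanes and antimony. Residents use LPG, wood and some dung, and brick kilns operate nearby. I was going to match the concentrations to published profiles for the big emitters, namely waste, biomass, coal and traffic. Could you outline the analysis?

A quick fit of those four sources could overstate waste burning by around half while showing respectable diagnostics. LPG may emit only a percent or two of the OC, but gas profiles can be very rich in PAHs. A source that takes over those PAHs needs extra OC of about S_gas × F_gas/F_source, where S is source OC and F is the marker-to-OC ratio. Triphenylbenzene (TPB) is a single weighted constraint and cannot be trusted to prevent this.

1. Set up the chemical mass balance, C_i = Σ_j F_ij S_j, for each marker concentration C_i. Put LPG in the base run, substituting a natural gas profile if necessary. Judge other minor sources by their share of each marker, F_ij S_j/C_i.
2. Fit TPB alongside PAHs, odd and even n-alkanes and your other organic markers. Read the modified pseudo-inverse normalized matrix to learn what drives waste burning, watching benzo[ghi]perylene and the C30 and C32 alkanes.
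3. Check collinearity. If kilns cannot be separated from biomass and you exclude them, say that their OC may be unapportioned or assigned elsewhere.
4. Remove gas, change nothing else, and compare all sources. Weigh local fuel use and marker residuals along with R² and χ². Overpredicted TPB suggests that waste is absorbing another source. A smaller unapportioned remainder does not establish a better model.
5. Exchange waste and biomass profiles one at a time. A smoldering waste profile can nearly double waste OC, and biomass OC can move severalfold or more. Match local fuels, taking stigmastanol as evidence of dung.
6. Plot log TPB against log antimony as a qualitative check, expecting only moderate correlation.

Give the council the estimate that includes gas, with its sensitivity range. The sizes above are thinly supported and have not been verified against known contributions, so use your own reruns and apply no correction factor.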